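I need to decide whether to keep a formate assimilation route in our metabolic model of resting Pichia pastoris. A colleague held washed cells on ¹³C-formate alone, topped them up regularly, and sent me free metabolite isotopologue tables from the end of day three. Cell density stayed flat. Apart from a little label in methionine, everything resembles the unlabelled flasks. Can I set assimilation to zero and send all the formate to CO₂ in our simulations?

A zero would risk deleting a route that worked on day one. With formate as their only fuel, cells probably starve, and unlabelled carbon from biomass washes earlier label out of most free pools despite top-ups. Methionine tends to hold on to it. Leave the route open and request a harvest near 24 hours. Have your colleague track formate used per hour per unit of cell density, and sample sooner if that falls steeply. Evidence for the timing is sparse, so pair it with another day-three sample before constraining the model.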